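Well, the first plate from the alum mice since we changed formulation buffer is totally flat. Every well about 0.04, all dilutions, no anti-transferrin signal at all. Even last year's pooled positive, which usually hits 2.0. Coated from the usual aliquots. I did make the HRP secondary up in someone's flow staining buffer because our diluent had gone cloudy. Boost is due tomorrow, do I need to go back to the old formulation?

No, this plate says nothing about the formulation, because your positive control failed too. Flow staining buffer usually contains sodium azide, which inhibits HRP, so check the label or ask its owner. You can settle this today:

1. Add a few microliters of the suspect secondary dilution to 100 µL of TMB, beside a fresh dilution in azide-free buffer. Strong blue only with the fresh one implicates the buffer. If neither turns, replace the TMB, then the conjugate.

2. Rerun with secondary in fresh PBS, 0.05% Tween 20 and 1% BSA. If you have no coated plate, two hours at 37°C generally works. If the original hasn't had acid stop or dried out, washing it and adding fresh secondary may give a quick yes or no.

3. If the enzyme works but the positive stays flat, check that the secondary is anti-mouse, then try fresh coating buffer, antigen and control aliquots.

Boost tomorrow as planned. Only revisit the formulation if the positive recovers and these mice are still low 10 to 14 days after the boost.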